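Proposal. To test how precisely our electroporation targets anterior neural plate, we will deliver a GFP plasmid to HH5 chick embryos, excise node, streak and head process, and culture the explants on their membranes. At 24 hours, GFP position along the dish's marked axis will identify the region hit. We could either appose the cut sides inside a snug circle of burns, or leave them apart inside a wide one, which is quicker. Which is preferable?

Review. You intend to work backwards from where a label finishes to where it was delivered, with surgery in between. That inference requires the tissue to keep its arrangement. Opening a gap in a growing epithelium can let whole regions slide past each other, label included.

With the wide circle, the separated halves of the neural plate will tend to crash together anteriorly and push back into the midline opening. This purely physical inversion often puts OTX2-positive forebrain and midbrain behind KROX20-positive hindbrain. Well-aimed GFP could therefore appear posterior, and you would readjust electrodes that were correctly placed.

Use the snug circle with the sides apposed, so that the midline knits and the front stays in front. Draw off saline and yolk, join the edges with an eyelash knife, and make small burns at about 250°C near the explant on every side. Pilot the spacing so that it holds the join without heat damage. Stain the first batch to confirm that OTX2 lies ahead of KROX20 before scoring GFP by position.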